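One setting applied to unlike things flatters whichever it suits best. Today's reading showed this with grid cells, neurons whose joint activity traces a doughnut shape. Selecting the busiest moments favours real recordings, probably by catching reliable oscillation peaks. Selecting at random favours simulations without oscillations. The selection rule thus helps determine the ranking.

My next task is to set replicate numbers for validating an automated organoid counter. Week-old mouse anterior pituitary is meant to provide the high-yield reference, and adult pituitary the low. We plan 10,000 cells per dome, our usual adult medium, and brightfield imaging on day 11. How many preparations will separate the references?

That calculation assumes a gap, and a shared condition fitted to one group can shrink it. Medium is my selection rule, and the ages are my two datasets. The factor-heavy adult formula suppresses neonatal outgrowth, so my references could overlap, and I would blame the counter or waste mice chasing significance.

Cutting the supplements down to RSPO1, EGF, p38 inhibitor and cholera toxin sharply increases neonatal yield without measurably moving the adults. I'll start with three independent preparations per age, each grown in both formulas, and check by hand that this pattern holds. Then I'll calculate final numbers from the gap and variance in reduced medium.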